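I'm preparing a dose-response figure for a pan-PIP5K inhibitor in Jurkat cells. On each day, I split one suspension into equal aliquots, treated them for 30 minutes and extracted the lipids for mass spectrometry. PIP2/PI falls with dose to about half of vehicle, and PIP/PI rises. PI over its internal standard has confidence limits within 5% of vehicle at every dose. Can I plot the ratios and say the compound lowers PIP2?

Yes, you can. Ratios to PI mislead when the treatment changes how much PI each cell contains. That can happen after a couple of days of combined PIP5K knockdown, when a shrinking denominator can conceal PIP2 loss and make PIP look elevated. Your aliquots held equal numbers of cells, and their PI stayed within 5% of vehicle throughout. A shift that small cannot account for a halving.

I would finish the figure this way.

1. Calculate PIP2/PI and PIP/PI from the standard-corrected signals, and express each relative to that day's vehicle.

2. Plot both against dose, with confidence intervals across independent days. Renormalizing to protein would probably just add scatter.

3. State the PI result in the legend, so readers can see why the ratios represent abundance.

4. Describe the compound as lowering PIP2, and as raising PIP wherever that rise clearly exceeds the small uncertainty in PI.

To strengthen the attribution to PIP5K, repeat with a second inhibitor. Choose an unrelated one if available, since close relatives may hit the same unintended targets.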